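Six overhanging bases are usually enough for one DNA strand to displace another at full speed. Make the overhang and its backbone strand from peptide nucleic acid, a DNA mimic, and that rule overestimates speed roughly tenfold or more, probably partly because stronger pairs must break.

Similarly, ordinary mice often bury about half the marbles offered in an anxiety test, but mothers with their pups bury almost none. An experiment planned on the usual baseline has no room to show a decrease. Both expectations silently retain the properties of their original subjects.

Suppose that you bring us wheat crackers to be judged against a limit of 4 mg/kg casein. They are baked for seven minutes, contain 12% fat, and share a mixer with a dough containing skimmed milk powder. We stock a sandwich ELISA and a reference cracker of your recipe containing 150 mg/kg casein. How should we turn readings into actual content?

The only available yardstick comes from far outside the range to be judged. Using it would assume that trace samples behave like rich ones, just as the mothers were assumed to behave like other mice, and the mimic like DNA. With egg in cookies, recovery can drop from around 80% at high levels to 35–40% at traces. The cause is unknown, so for casein this is only a suspicion, but a similar drop would halve your result and could release a failing lot.

We therefore ask for references that bracket your limit. Blend a diluted milk premix into the dough to give 0, 2, 4, 8 and 20 mg/kg casein by finished weight, and bake normally. We will extract each several times beside your samples, use a single factor only where recovery proves flat, and otherwise interpolate between neighbouring references.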